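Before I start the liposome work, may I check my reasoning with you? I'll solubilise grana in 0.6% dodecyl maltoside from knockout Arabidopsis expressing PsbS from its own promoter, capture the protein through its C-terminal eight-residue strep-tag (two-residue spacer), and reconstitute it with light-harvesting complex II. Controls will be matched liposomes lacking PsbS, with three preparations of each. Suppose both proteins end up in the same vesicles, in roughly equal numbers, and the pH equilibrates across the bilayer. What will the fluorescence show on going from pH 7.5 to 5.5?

Strep-tag purification was developed on soluble proteins, and it relies on an exposed tag, a protein that stays dispersed, and a terminus that can be extended harmlessly. PsbS is small and very hydrophobic, so it is worth asking whether it meets those conditions. Its C-terminus lies outside the bilayer, and capture is compatible with dodecyl maltoside. Partial masking by the micelle would mainly cost you yield, and your scenario already has enough protein in the vesicles.

The more serious possibility is that the tag leaves PsbS inactive. To do so, ten added residues would have to disrupt the four-helix fold, the pH-sensing glutamates or the contacts with LHCII. Those glutamates sit in lumenal loops, across the membrane from the stromal C-terminus, and your protein has been folded and inserted by the plant itself. Loss of function is therefore unlikely. Restored non-photochemical quenching in leaves of your complemented line would be an easy confirmation.

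The reconstitution also lacks some features of a thylakoid. Proteins may insert in either orientation, but with the pH equilibrated, the glutamates will be protonated whichever way they face. Mixed orientation may reduce productive contacts, and LHCII from dark-adapted plants will carry little zeaxanthin. Both should limit the size of the response without abolishing it. Acid can also quench LHCII somewhat by itself, which your PsbS-free liposomes will measure.

On going from pH 7.5 to 5.5, I expect the PsbS-containing liposomes to show a lower chlorophyll fluorescence yield and a shorter mean lifetime, with more amplitude in the fast decay components. The controls should change little or drop by clearly less. That extra drop is the PsbS-dependent quenching, and it will probably be more modest than full quenching in a leaf. Your reasoning holds, and I would go ahead with the tagged protein.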